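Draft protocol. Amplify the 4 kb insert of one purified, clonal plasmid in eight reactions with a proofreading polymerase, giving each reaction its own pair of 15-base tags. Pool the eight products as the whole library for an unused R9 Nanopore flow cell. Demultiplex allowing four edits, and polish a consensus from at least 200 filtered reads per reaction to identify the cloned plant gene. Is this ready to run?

Comments. PCR mutations are the obvious concern, but a proofreading enzyme should leave them too rare to affect the identification.

More interesting is the wide tolerance applied to error-prone labels. Such tolerance lets items stray between groups, and when the groups differ, each summary can become a blend. In pools of different taxa, this is probably why four edits can give about ten times the consensus error of two.

Blending requires a second sequence to blend with, however. All eight reactions copy the same insert, and the flow cell holds nothing from an earlier run. A read that changes bins is as good a witness in its new bin as in its old one, so the draft can go ahead.

1. Amplify, tag and pool the eight reactions.
2. Demultiplex at four edits, as written.
3. Filter, polish and identify the insert.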